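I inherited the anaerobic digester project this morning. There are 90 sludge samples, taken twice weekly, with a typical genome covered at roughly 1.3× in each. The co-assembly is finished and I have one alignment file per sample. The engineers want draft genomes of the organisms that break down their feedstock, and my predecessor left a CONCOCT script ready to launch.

A quick run could split real genomes and mix unrelated ones. At 1.3×, short contigs from rarer organisms get few reads or none, so their log coverages largely reflect chance and the pseudocount. Merging the samples would discard the abundance changes I need.

Since the sequencing is done, I should model the counts themselves with a multinomial mixture, where having 90 samples helps.

I'll keep contigs over 1 kb and tabulate x_ij, the reads on contig i in sample j. To seed K clusters, I'll hierarchically cluster the fifth of contigs with the most reads by cosine distance. Each cluster gets a weight π_k and sample proportions a_kj. Then I'll iterate to convergence, normalizing each quantity:

- Memberships are q_ik ∝ π_k ∏_j a_kj^x_ij, computed in log space.
- Updates are π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij.

I'll pick K by lowest BIC and give each contig its likeliest cluster. Organisms that rise and fall proportionally may stay merged.

Support for this advantage is mixed, so I'll run the old script too and compare single-copy gene completeness and contamination.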